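Rapid Nanopore barcoding is meant to get DNA ready for sequencing with little handling. I read that adding extra extract to reach the requested mass can backfire, because one extraction kit's elution buffer reportedly inhibits the reaction, possibly through its azide. My takeaway is that skipping purification makes one step's reagents into the next step's ingredients.

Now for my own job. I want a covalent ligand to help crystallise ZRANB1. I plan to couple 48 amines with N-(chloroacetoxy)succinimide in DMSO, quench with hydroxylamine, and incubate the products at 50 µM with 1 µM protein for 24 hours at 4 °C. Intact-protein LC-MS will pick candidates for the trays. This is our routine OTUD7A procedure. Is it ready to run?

I am skipping purification too, and my equivalent of the elution buffer is hydroxylamine. It can cost ZRANB1 its MS signal, probably by destabilising it, so I could lose good ligands in unreadable wells. OTUD7A's tolerance is no guide to its relatives. Unlike the sequencers, I have no suggested safe dose to stay under.

First, then, I'll give my construct the full incubation with DMSO, hydroxylamine alone, and amine-free mixture with and without quench, comparing absolute signals. If hydroxylamine depresses the signal and the unquenched blank stays mostly unmodified, I'll omit the quench. I'll watch reagent-only wells for 76 Da additions, drop anything that labels repeatedly, and confirm purified hits before setting trays.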